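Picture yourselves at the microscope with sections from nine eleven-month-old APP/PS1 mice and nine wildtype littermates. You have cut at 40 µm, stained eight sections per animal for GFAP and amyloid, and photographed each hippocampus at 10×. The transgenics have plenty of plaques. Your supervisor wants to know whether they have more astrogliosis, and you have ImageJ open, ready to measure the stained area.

That area alone could tell you they have less. Astrocytes form bright clumps at plaques, but those in the intervening tissue may lose GFAP, and the loss can outweigh the gain.

So get two numbers from one mask. Apply your fixed threshold and measure everything positive. Then open Analyze Particles, enter 1400–Infinity µm², leave circularity unrestricted, and show the masks. Don't use watershed or fill holes. Try this on a few pilot images to make sure clumps stay and most single cells go, and then leave the settings alone.

Add up each area across a mouse's sections, divide by the summed outline area, and multiply by 100. You now have total and clustered coverage. Report both for the entire hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare, because a layer can rise while its parent region falls.

If clustered coverage climbs and the total doesn't, think focal astrogliosis, and use your amyloid channel to confirm the location. Will that happen? The evidence is mixed, and most groups see totals increase. Compare both in your own mice.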